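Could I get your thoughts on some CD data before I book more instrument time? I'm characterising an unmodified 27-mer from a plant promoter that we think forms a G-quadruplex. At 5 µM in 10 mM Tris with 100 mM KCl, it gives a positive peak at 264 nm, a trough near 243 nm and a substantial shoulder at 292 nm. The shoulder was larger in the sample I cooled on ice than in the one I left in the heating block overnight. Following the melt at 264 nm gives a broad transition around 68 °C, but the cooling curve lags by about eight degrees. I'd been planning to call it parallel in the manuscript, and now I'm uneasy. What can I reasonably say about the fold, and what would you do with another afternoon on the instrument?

You can say it forms a predominantly parallel G-quadruplex, probably with a hybrid or antiparallel population alongside. A single hybrid fold can give a similar spectrum, but a shoulder that depends on cooling history suggests a mixture, with ice trapping the minor form. The hysteresis means the melt is out of equilibrium, through slow refolding or strand association, so report 68 °C as an apparent Tm with the ramp rate.

Before the session, anneal samples at 2, 5 and 20 µM by heating to 95 °C for five minutes and cooling overnight. Prepare ice-cooled and LiCl controls too. I'd use 10 mM lithium cacodylate, since Tris pH falls on heating.

Scan everything from 220 to 320 nm, adjusting path length to keep absorbance below about 1. More parallel character at higher concentration suggests multimers. Then melt the ice-cooled sample at 0.5 °C per minute, recording both 264 and 292 nm. If the shoulder disappears first, particularly while 264 nm rises, you have good evidence for conversion between folds. Save a slower heating and cooling cycle at 0.2 °C per minute for an overnight slot.

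Run the same samples on a native gel containing KCl, because CD cannot establish strand number. If the paper depends on one defined topology, you'll want imino proton NMR.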